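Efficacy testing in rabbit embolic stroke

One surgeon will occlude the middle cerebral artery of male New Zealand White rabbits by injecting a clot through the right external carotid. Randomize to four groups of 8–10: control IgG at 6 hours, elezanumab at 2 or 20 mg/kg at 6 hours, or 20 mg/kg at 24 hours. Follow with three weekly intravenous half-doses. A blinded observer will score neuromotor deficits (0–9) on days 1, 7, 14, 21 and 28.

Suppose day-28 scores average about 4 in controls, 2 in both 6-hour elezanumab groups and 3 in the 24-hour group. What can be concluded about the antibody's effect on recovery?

The clot is your least controlled material, since it can lodge in different places, fragment or lyse, and one group could start with milder strokes. With one surgeon and random allocation, though, that is chance variation. Assuming a rough standard deviation of 1.5 to 2 points, the pooled 6-hour groups would differ from controls with a standard error of about 0.6 to 0.8. Explaining two points would take two unusually mild groups or one unusually severe control group, which is unlikely. A one-point gap could easily arise that way. Similar day-1 scores followed by divergence would be reassuring, although day 1 follows the 6-hour dose, so an early difference could also be real protection.

The antibody is also a foreign protein, and rabbits may raise antibodies that clear the later doses. That would tend to shrink a benefit, and it would leave roughly the first week's exposure intact. Could the control IgG instead make controls worse through immune reactions? It would have to add two points of lasting neurological deficit, which is implausible for a clean, matched IgG at these doses. Anaesthesia, carotid surgery and infusion can affect temperature and perfusion, but these are shared by the controls and the 6-hour groups.

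Provided deaths and early euthanasia haven't selectively removed the worst treated animals, I would conclude that elezanumab started at 6 hours improves day-28 neuromotor outcome in this model by about two points. The equal results at 2 and 20 mg/kg are compatible with a plateau, without establishing that the doses are equivalent. The 24-hour result suggests a smaller benefit but cannot reliably be separated from either controls or earlier treatment. These scores alone don't tell you whether the antibody preserved tissue or promoted repair.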